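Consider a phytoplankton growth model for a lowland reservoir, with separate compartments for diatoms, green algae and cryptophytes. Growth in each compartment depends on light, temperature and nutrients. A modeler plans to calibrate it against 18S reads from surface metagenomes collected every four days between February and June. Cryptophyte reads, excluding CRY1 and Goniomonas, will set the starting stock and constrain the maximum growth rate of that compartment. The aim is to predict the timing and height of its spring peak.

An 18S series arises by extracting DNA from mixed plankton, matching gene fragments to named references, and dividing each group's reads by a total. No step records a plastid, and every share depends on the rest of the community.

Ahead of a spring bloom, most surface eukaryotes can be plastid-free cells that bind a cryptophyte probe, with CRY1 a small minority among them. Cryptophyte reads nevertheless fall mainly into photosynthetic genera. The plastid-free cells might contribute to that pool, which would inflate the starting stock and distort the fitted growth rate.

Each DNA sample therefore needs a companion preserved in Lugol's solution and protected from light. Count and measure its plastid-bearing cryptophytes in a settling chamber, and calculate biovolume as cell concentration times mean cell volume. Compare counts and filtered reads on six to eight dates bracketing the bloom, normalized to identical taxa and size ranges. Reads that follow the counts can serve as a measure of relative abundance.

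This model predicts amounts of algae, so fit its cryptophyte starting stock and growth rate to the biovolume series.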